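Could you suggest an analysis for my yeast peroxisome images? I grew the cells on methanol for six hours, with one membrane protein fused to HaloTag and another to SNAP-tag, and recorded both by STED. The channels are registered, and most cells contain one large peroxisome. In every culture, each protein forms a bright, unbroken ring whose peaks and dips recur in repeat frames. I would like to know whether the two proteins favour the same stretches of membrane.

The natural first move is to correlate the two STED profiles, and here that is right. It fails when a scarce protein appears as scattered dots, because chance detection pulls the correlation towards zero. You would then keep Halo and STED for the membrane marker and record the partner as a GFP fusion confocally. Your rings are both densely labelled and reproducible, so keep the resolution you have. Trace each peroxisome, sample both channels along that contour, and calculate Pearson's r. Report the distribution alongside intensities, and compare it with circularly shifted profiles.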